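The driver γGT-Cre is meant to remove a chosen gene from the mouse kidney. It can also act in the spine, which a survey of soft organs and one limb bone misses. Vertebral defects, possibly of local origin, may then be read as consequences of kidney dysfunction.

The usual staining rule for dendritic cells overreaches too, admitting unusual macrophages in mouse colon. Rejecting everything that bears CD14 removes them, but sacrifices some true dendritic cells, so a further marker, CD26, is needed. In both cases, an incomplete survey made a tool seem exclusive.

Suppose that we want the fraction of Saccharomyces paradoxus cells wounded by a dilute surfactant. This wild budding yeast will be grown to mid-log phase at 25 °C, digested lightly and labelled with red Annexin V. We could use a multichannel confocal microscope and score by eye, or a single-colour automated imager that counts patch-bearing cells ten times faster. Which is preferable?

The faster route assumes that everything marked is the intended object. Bud scars could be the overlooked spine or the stray macrophages here, for they expose phosphatidylserine in untreated S. cerevisiae. Should its relative do likewise, the imager would record past divisions as injuries. Chitin staining reveals scars but, like CD14, also marks wanted objects, since wounds accumulate chitin. In this case shape makes the distinction, so no third marker is required.

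Choose the confocal and add Calcofluor white. Test the suspicion on mock-treated cells, whose patches should mostly overlie rings. Report the percentage of cells with at least one patch outside rings, including patches on chitin spots. When corroborating with DAPI, incubate undigested treated and mock cells for 15 minutes with and without 20 mM EGTA, because in S. cerevisiae most wounds escape the dye unless calcium is chelated, apparently by resealing first.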